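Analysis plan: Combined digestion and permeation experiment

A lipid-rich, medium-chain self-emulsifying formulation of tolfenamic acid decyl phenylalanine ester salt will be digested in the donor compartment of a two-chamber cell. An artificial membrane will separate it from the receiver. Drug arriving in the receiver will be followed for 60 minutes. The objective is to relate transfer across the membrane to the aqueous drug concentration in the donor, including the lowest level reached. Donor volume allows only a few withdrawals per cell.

Donor sampling will include the first minutes of digestion. In conventional fasted lipolysis of such a formulation near saturation, this salt quickly moves into dense oil and some precipitate, then is mostly aqueous again at an hour. Starting and final values alone could therefore wrongly suggest a constantly high donor concentration.

Replicate cells will be sampled just before enzyme and at 5, 15 and 60 minutes. Aliquots will receive lipase inhibitor immediately and undergo the same centrifugation (9,800 g, 15 minutes, 37 °C). The aqueous phase will be assayed without the oil overlying the pellet, and results will be corrected for dilution.

A trough will be recorded if either early value lies clearly below both ends. Its presence in the two-chamber cell will be judged from these samples. Because a trough may partly reflect which droplets sediment during spinning, reduced transfer will not be inferred from it without the receiver data.

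Transfer in each interval will be compared with the corresponding donor measurements, and the lowest observed concentration will be reported with its sampling time.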